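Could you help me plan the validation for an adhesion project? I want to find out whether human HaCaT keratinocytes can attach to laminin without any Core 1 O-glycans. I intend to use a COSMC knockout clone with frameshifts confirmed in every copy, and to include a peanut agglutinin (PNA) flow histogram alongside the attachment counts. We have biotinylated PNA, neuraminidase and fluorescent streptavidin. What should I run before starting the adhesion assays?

Test the clone for weak remaining PNA staining, and be ready to replace it with a C1GALT1 knockout. Your frameshifts establish that COSMC is disrupted, but human HEK293 and SH-SY5Y cells still bind some PNA without it. In HEK293, the supposed pseudogene COSMC2 maintains that binding, probably by helping a little of the synthase C1GALT1 to fold and make Core 1. Whether HaCaT retains staining needs checking, since your question requires the glycan to be gone.

1. Prepare single-cell suspensions of parental HaCaT and your clone.
2. Incubate both with 100 mU/ml neuraminidase for one hour at 37 °C. This removes the sialic acid that hides Core 1 from PNA.
3. Wash, stain with 0.2 μg/ml biotinylated PNA, wash again and add streptavidin. Take an aliquot of the clone through everything except the lectin.
4. Acquire live single cells at the same settings. The parent must be bright before you interpret anything else.
5. Look for a few knockout cells as bright as the parent. These suggest unedited cells, so reclone if you find them.
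6. Overlay the clone on its no-lectin control. If they match, go ahead with it and write "Core 1 undetectable by PNA."
7. If the clone is weakly shifted, repeat the staining beside a verified C1GALT1 knockout made in HaCaT. With the enzyme gone, whatever staining those cells show is background.

Should the two knockouts match, keep your COSMC clone. Should yours be brighter, it has residual Core 1. That comparison would tell you neither how much there is nor whether COSMC2 is responsible, but you need neither answer to proceed. In that event, run the laminin assays with the C1GALT1 knockout.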